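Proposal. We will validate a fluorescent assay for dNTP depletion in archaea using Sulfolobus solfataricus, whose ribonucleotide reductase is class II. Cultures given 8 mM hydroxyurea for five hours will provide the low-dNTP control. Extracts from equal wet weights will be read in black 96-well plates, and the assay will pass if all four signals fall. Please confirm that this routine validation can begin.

Review. Your control assumes that a stalled process has run out of raw material. A process can also stall with its supply intact, and then the material tends to pile up.

Hydroxyurea depletes dNTPs by inhibiting class I reductases, but may spare this organism's enzyme while still slowing replication. Against total NTPs, Sulfolobus dATP, dGTP and dTTP can double or triple, probably because less enters DNA, although dCTP can drop by as much as half. Meanwhile, killed cells lose nucleotides and still contribute wet weight. You could reject a sound assay because the pools stayed high, or pass it and adopt a supposed starvation control that really reflects death.

Please validate with extracts diluted or spiked to known dNTP concentrations, and characterise the hydroxyurea samples separately. Accumulation isn't seen consistently across laboratories, so test for it yourselves at several doses and times, with viability and DNA content alongside. Filter about 3 × 10¹⁰ cells per sample into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, and quantify the four dNTPs and four NTPs by an established method. Normalise to summed NTPs only if they follow intact cell number, and otherwise per intact cell, before labelling any sample as depleted.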